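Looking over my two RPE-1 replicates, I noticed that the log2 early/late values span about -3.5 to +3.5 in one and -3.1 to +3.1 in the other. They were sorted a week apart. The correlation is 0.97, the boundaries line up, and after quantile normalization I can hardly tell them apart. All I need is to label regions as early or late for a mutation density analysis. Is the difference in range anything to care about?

No, that difference doesn't matter for your purpose. A range about 10% narrower is ordinary between sorts, usually reflecting slightly different gates or pulldown background. It compresses the values without changing which regions are early or late, and a correlation of 0.97 with matching boundaries shows that your replicates agree well.

Average the two quantile-normalized profiles and go ahead with the labels:

- Call bins above zero early and those below zero late. For cleaner classes, leave out bins where the replicates disagree in sign or the average lies within about 0.5 of zero, since these are mostly mid-S or transition regions.

- Use the same genome build for timing and mutations, and apply the same mask for blacklisted and poorly mappable regions to both.

- Divide mutation counts by callable bases in each class, because late regions are often covered differently and total length can distort the comparison.

Early regions are also richer in GC and CpG sites, so account for trinucleotide composition, or at least analyze C-to-T changes at CpGs separately. If you later want to show a trend, split the averaged profile into four or five equal-sized groups by rank, which is also unaffected by the difference in range.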